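A component that fails only when worked will pass any test that lets it idle. Flatworms stripped of glia, which support their neurons, still find darkness when rested. After prolonged shaking under a lamp they arrive late or never, while normal worms cope, possibly because glia clean up after heavy neural activity.

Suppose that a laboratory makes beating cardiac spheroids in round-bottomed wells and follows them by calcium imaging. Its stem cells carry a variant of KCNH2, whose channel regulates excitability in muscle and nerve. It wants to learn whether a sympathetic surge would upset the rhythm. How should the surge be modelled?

The fault could lie in the cells that deliver the stimulus, and it will stay hidden unless they are exercised. What shaking does for the worms, neuronal activation may do here, although the neurons must first be supplied. Otherwise the variant could be misjudged as benign.

In ring-shaped tissues, a bath agonist can mislead because KCNH2 variants can make the sympathetic neurons hyperactive. Isoprenaline evens out the beat, whereas nerve activation brings irregularity that propranolol fails to stop. To find out whether spheroids agree, fuse them to variant-carrying sympathetic organoids for about six weeks. Image a baseline, apply 30 µM nicotine under 100 nM atropine, and analyse the first 30 seconds. Compare variability with all-control fusions, neuron-free spheroids and a separate isoprenaline group.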